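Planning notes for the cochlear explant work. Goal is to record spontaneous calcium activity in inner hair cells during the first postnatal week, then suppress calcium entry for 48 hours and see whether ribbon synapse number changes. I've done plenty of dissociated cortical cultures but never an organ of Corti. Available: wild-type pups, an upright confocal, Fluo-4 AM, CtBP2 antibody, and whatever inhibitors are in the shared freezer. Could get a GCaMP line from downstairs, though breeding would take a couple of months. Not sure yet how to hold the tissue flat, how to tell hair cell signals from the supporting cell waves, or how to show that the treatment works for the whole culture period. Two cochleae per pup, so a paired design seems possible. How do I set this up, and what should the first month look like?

I'll start with wild-type pups and Fluo-4, and begin the GCaMP cross now, since AM dye loads supporting cells much better than hair cells. The paired design works, with one ear treated, one in vehicle and pups as replicates.

I'll dissect at P3 to P4 in cold HEPES-buffered HBSS, remove the stria and Reissner's membrane, and lay the tissue hair cells up on Cell-Tak. Minimal medium helps it attach overnight, and a harp holds acute preparations. DMEM/F12 with N2 and ampicillin avoids ototoxic streptomycin.

For imaging, I'll load 5 to 10 µM Fluo-4 with Pluronic for 30 to 45 minutes, then record at 10 Hz or faster, at 33 to 35°C in 1.3 mM calcium. Regions on neighbouring supporting cells will identify slow, spreading waves. Those waves also excite hair cells, so the better test is that hair cell transients disappear with L-type block while waves persist.

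Entry is mainly through CaV1.3, which is relatively insensitive to dihydropyridines. My first choice is 10 µM isradipine, bought fresh, protected from light and replaced daily, with 0.1% DMSO as control. Nifedipine from the freezer may give only partial block.

- Week one is for dissection practice and checking survival after 48 hours.
- Week two is for loading, baseline recordings and acute block of the response to 40 mM potassium.
- In week three, I'll repeat that challenge in spare explants at 24 and 48 hours, keeping drug present during loading and imaging. Spent medium on a fresh explant tests whether the drug has lasted.
- Week four is a pilot of about six pups, counting CtBP2 puncta blind in 15 to 20 cells per ear at matched cochlear positions, excluding nuclear staining.

I need myosin VIIa to outline cells and a postsynaptic marker such as Homer1, because CtBP2 alone counts ribbons rather than synapses. Keeping the spiral ganglion attached limits denervation, and freshly fixed littermates will show what culture itself changes.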